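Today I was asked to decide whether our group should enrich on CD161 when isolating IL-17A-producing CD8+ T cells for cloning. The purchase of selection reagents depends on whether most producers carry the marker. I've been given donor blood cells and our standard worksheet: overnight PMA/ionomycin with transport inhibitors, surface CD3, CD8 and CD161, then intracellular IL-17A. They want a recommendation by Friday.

My recommendation rests on classifying producers correctly. This stimulation removes much of the surface CD161, apparently by internalization, so the worksheet could make me reject a useful enrichment. I'll move CD161 into the IL-17A cocktail, using DX12 after Foxp3-buffer fixation, permeabilization and Fc blocking, for 30 minutes at 4°C. Then I'll divide CD161+ CD8+ producers by all CD8+ producers.

Recovery may be partial, and some signal could be newly made protein. Since enrichment would precede activation, I'll confirm by sorting resting cells on CD161, stimulating both fractions and measuring IL-17A.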